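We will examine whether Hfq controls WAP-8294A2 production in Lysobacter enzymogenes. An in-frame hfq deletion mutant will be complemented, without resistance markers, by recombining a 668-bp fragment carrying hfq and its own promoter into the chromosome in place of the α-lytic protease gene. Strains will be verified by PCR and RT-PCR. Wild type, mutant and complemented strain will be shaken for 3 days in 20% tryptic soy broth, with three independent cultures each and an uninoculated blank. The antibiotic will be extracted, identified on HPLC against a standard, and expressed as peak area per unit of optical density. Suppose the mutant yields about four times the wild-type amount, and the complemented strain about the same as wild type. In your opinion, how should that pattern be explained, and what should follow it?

My first thought is that the complemented strain differs from the mutant in two ways: it has regained hfq and lost the α-lytic protease gene. Could losing the protease lower the yield and imitate rescue? It would have to cut production by about three quarters and happen to land at the wild-type level. This is a secreted digestive enzyme, whereas WAP-8294A2 is a cyclic lipodepsipeptide assembled by nonribosomal synthetases, with no evident need for that protease. If the enzyme degraded the antibiotic, removing it would raise the yield, which is the wrong direction. An indirect nutritional effect is conceivable, but tryptic soy broth is already digested and Lysobacter secretes other proteases, so I doubt it could approach fourfold.

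I also wonder about the denominator, since hfq mutants often grow less well. With unchanged peak area, the mutant would need a quarter of the wild-type density to give this result. That would be obvious in the readings already being taken, and a modest growth defect would only alter the size of the effect.

I would therefore conclude that Hfq negatively regulates WAP-8294A2 production under these conditions. Rescue from a separate chromosomal site argues strongly against polarity or a secondary mutation, although it does not show that Hfq acts directly. Next I would measure biosynthetic gene transcripts and antibiotic across the growth curve in all three strains. If the transcripts rise, promoter fusions and RNA decay measurements would separate transcription from stability, and pulling down Hfq-bound RNA would identify candidate messages or small RNAs responsible.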